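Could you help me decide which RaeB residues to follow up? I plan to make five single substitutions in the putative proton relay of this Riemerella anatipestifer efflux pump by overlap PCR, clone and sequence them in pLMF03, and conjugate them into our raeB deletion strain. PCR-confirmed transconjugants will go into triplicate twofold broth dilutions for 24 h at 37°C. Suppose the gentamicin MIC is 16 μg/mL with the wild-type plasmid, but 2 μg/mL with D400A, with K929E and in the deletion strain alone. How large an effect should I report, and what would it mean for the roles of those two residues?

Let's follow a substituted RaeB molecule. It is made from the same vector as wild type, enters the membrane, assembles and then has to bind and release protons as gentamicin arrives. If it were degraded first, we would also see an MIC of 2 μg/mL, and sequencing would not warn us.

How likely is that? We would need to lose most of the protein to erase all protection. The wild-type plasmid shows that the expression system works, and single relay substitutions in RND pumps usually leave an assembled but stalled transporter. K929E deserves a little more caution because it reverses a buried charge near acidic partners, but failed proton coupling remains the likelier explanation for both.

We should report an eightfold reduction, or three twofold dilutions, relative to wild-type complementation. Both variants sit at the deletion baseline, so they give no detectable RaeB-dependent gentamicin resistance. That does not mean that they pump eight times more slowly, and it cannot rank them.

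Both D400 and K929 merit follow-up as functionally critical residues, consistent with the proposed relay. A membrane western and the gentler D400N and K929R substitutions would strengthen that assignment, since MICs alone do not demonstrate proton transfer.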